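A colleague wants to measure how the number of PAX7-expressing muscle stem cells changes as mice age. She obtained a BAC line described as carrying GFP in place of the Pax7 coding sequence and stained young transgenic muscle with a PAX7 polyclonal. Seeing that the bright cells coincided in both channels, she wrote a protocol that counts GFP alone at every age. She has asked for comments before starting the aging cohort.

Every later count depends on that first stain, which could be circular. An in-frame remnant of PAX7 on GFP could bind the antibody and make any green cell appear correct. Drift in transgene expression might then be reported as stem cell loss or gain.

She should first inspect single confocal planes from carriers and noncarriers, looking for cytoplasmic PAX7 signal that mirrors GFP and, at higher gain, for overlooked dim nuclei. She should also sequence the genomic junction from the 5′ UTR into GFP and check its translation against the immunogen. If it encodes a fusion, staining cells transfected with it, beside a plain GFP control, will test recognition.

Should the antibody bind, she needs a separate reference such as M-cadherin. She would combine it with PAX7 in noncarriers and GFP in age-matched carriers, then compare the share of labeled cells bearing M-cadherin and the share of M-cadherin cells labeled. GFP counts become a reasonable population measure if both agree, including at ages when native expression changes.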